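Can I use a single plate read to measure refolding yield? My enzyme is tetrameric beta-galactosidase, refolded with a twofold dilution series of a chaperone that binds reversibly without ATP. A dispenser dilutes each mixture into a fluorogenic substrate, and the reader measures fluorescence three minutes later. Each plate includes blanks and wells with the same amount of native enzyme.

Switch to kinetic mode. Chaperone-bound subunits may already be nearly folded, yet recapture slows their assembly in the well. An early read then penalizes the wells with most chaperone.

Keep reading well beyond any lag, which may exceed ten minutes, while substrate remains plentiful and fluorescence stays proportional to product. Take each well's steepest sustained linear slope and calculate 100 × (sample − blank)/(native − blank).

This behavior is known from GAPDH with trigger factor, so check that your lag also lengthens with chaperone.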